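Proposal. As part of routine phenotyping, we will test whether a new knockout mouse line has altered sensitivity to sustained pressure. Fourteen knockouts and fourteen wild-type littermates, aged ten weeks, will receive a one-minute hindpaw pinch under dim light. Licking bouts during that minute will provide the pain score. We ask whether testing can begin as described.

Review. Genetic background would be most reviewers' first question, but littermate controls answer it. My concern is that the phenotype could go either way, while the score captures only one of the animal's responses. Where responses compete for time, an escalation in one can register as a deficit in another.

Strongly responding mice can shake the paw more while licking it less, probably through this kind of competition. Whether your line does so is unknown, but a hypersensitive knockout could enter the literature as insensitive, with the gene's role reported backward.

Before starting, please make shaking time a main outcome alongside licking. Record an unstimulated baseline, and continue scoring for roughly five minutes after the clip is off. Report durations and bout counts, and plot the two behaviors against each other for every mouse. Knockouts that shake more and are still licking after their littermates settle should be described as more responsive. Call them less sensitive only if licking falls with no replacement and they move normally.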